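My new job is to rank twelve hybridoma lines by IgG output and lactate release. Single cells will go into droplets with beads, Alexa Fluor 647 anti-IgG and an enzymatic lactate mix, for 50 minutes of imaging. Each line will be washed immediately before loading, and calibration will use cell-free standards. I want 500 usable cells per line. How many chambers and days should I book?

Antibody carried over from the flask is the obvious concern, but the last-minute wash deals with that.

What I can't yet estimate is the usable fraction. I'm putting one assay's reporter in with another's active chemistry, and testing the pair only without cells. If living cells make that combination destructive, and some do so more than others, the measurements I lose won't be a random sample. Collecting extra would simply give me a more precise biased answer.

Mouse splenic B cells do this. Given the lactate mix, anywhere from a tenth to over half lose Alexa Fluor 647 signal across the droplet, probably through oxidation, leaving IgG unmeasurable. Discarding them favours cells that release less lactate. I don't know that hybridomas follow suit, but if they do, a heavily affected line could look misleadingly thrifty.

I'll therefore book a pilot before fixing the schedule, with two chambers per line, one with mix and one without, imaged every ten minutes. Before calculating secretion, I'll score each occupied droplet's percentage drop from its first whole-droplet intensity to its lowest later one, since the bead ratio can hide this. My cutoff will be the median plus three standard deviations of the occupied, mix-free droplets.

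If flagging stays at control levels, I'll book combined runs. If many droplets fade, I'll book two chambers per line for every replicate day and rank IgG output from the mix-free ones.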